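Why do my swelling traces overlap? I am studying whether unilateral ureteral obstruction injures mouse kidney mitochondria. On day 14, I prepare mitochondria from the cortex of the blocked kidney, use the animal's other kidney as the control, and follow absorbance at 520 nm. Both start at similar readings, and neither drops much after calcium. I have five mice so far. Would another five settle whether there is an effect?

More of the same mice will not settle it. You need sham-operated animals. At day 14, the opposite kidney's mitochondria can also be substantially impaired, so your traces could overlap because both preparations are already swollen.

Operate on new obstructed and sham mice concurrently, and run all three kidney groups together at equal protein concentration. Compare each side with sham, with confidence intervals, on both raw starting absorbance and (initial − final)/initial. Evidence for swelling on both sides is thin, and this tests it directly. Until then, your result fits either no effect or an effect on both kidneys.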